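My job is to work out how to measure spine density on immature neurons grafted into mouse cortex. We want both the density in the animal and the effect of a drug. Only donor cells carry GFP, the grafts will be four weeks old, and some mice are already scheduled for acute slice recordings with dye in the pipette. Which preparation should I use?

The usual fear is confusing graft with host, but GFP settles that.

I'm more concerned that the convenient cells would go through a lot before being fixed. Anything alive can respond to its own preparation. Tissue broken up for RNA sequencing turns on stress genes even on ice, and those transcripts get credited to the animal. Here I could credit the graft with a spine count produced by slicing and patching.

Which way would it go? Sliced CA1 gains spines, but immature adult-born granule cells seem a closer comparison, and bright fills of those can run about 45% below perfusion-fixed values. Perhaps new spines pull back. If grafts behave likewise, which I don't know, I'd underrate their integration.

So I'll take absolute densities from perfusion-fixed mice in both treatment groups. I'll analyse the fills separately, standardising time since slicing, filling duration and fixation, and divide filled by perfused density to get our own factor. The drug-to-control ratio should transfer better than the counts if any loss is proportional, and I'll check that it does.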